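Systems differ in how much it takes to get a visible response, so one fixed test can report the less responsive as incapable.

For example, the inhibitor CX-5461 ordinarily lowers ribosomal RNA precursors in cancer cells and raises the alarm protein p53. In cells deprived of glutamine, the familiar dose can do neither, while a larger one can do both. The resistance is unexplained.

In mouse brain, a trace of one vector is used to activate a fluorescent label carried by another. The trace that serves for hippocampal neurons is far too little for Purkinje cells, probably because activation varies with cell type. These cases share a misleading negative produced by a transferred recipe.

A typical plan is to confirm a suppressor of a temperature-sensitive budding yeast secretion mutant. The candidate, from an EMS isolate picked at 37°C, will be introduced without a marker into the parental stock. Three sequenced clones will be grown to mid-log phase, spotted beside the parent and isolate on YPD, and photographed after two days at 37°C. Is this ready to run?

The transferred recipe here is 37°C. Like the drug dose and vector dilution, it comes from a different subject: an isolate whose other mutations may assist growth. Clones with the candidate alone could secrete better yet leave empty spots, and be logged as failures.

The plan therefore needs milder temperatures, our equivalent of a larger dose. Rebuilt C. elegans suppressors can go from almost inactive to clearly effective with half a degree of cooling. Treat that as a possibility in yeast, with a window still to be measured.

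1. Spot the parent at 0.5°C intervals below 37°C to find where growth begins.
2. Restore the candidate site to wild type in the isolate.
3. Spot all strains together at each interval from that boundary to 37°C, checking temperature beside the plates.
4. Record rescue limited to cooler plates as partial suppression.
5. Discard the candidate only if reversion has no effect and the clones show no advantage even at the boundary.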